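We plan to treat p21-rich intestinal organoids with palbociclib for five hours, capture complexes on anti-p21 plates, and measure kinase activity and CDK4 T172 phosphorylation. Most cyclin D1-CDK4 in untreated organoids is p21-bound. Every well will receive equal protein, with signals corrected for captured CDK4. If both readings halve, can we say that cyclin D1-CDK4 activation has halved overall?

Unequal recovery is the obvious objection, and your CDK4 correction deals with that.

The harder issue is extrapolating from a subset whose membership the treatment might alter. When active molecules leave the subset, its signal falls even though they remain active elsewhere, and normalising within it cannot find them.

Your plates are blind to CDK4 without p21, so you could overstate the overall loss, or announce one that does not exist. In colon carcinoma cultures, palbociclib reduces T172 phosphorylation and activity in p21 precipitates, yet cyclin D1 precipitates retain both, even with cellular pRb phosphorylation suppressed. The active enzyme is probably p21-free.

I suspect the same in organoids, but you must check. Apply each lysate to cyclin D1 capture wells too, and report the two results separately, alongside CDK4 recovery. If cyclin D1 signals persist, restrict your claim to p21-bound CDK4. Judge inhibition within the organoids from phospho-pRb divided by total pRb in whole lysate.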